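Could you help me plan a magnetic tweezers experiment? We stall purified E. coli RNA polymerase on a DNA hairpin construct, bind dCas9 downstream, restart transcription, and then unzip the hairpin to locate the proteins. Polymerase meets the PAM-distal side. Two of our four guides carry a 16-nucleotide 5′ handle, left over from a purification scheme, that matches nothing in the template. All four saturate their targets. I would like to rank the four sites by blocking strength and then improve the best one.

Remake the two guides without handles first, or their sites will probably rank too low. Polymerase rezips the DNA bubble and displaces the guide from its 5′ end. An unpaired tail increases read-through, probably by helping the RNA peel away. Saturation only tells you that dCas9 was there before the collision.

1. At one site, compare unmodified, handled and bridging guides. For the bridge, add a 5′ inverted repeat of six or seven nucleotides that pairs with the displaced DNA strand. Expect roughly 40% read-through unmodified and a tenth bridged. Evidence on unpaired tails is thin, so measure your handle's penalty.

2. Size the experiment from a pilot. At 80% power and two-sided 5% significance, separating 40% from 60% takes about 100 collisions per guide, and from 50% about 390. Use several chambers.

3. Stall, bind, wash, chase, quench and unzip. Fix chase time and GreB, which itself raises read-through.

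4. In each chamber, measure the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).

5. After chasing, count the fraction with polymerase over 60 base pairs upstream of the target (U) and the fraction that is bare or has polymerase downstream (F). Remove apparent passage without collision as follows:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Score polymerase that evicts dCas9 but stalls as removal without read-through.

6. Confirm that PAM-proximal read-through stays near zero, that bulk run-off agrees, and that the bridge removes the PAM-distal force dip in most traces.

Then rank the sites using unmodified guides, and add a bridge to the winner.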